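Dear student,

Things that coincide in the property we measure tend to be recorded as one thing, usually the one we wanted.

People hunting for DNA that cuts itself collect the shorter product from a gel. With salt present, some uncut strands fold up and run to the same place. The band looks convincing, although it may contain no catalyst at all.

Chemists measuring a scarce form of microcystin can be misled just as quietly. Its isomers can leave the column with it and give the same mass and routine fragments. Only fragments that locate the structural difference tell them apart.

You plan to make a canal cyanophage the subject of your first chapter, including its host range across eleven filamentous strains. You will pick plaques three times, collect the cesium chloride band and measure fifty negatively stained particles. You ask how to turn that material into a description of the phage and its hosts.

So far, your evidence would concern how the material travels and looks, and relatives alike in those ways get lumped together. Your gradient is their gel or column, and your micrographs are the routine fragments, reassuring without being distinctive. You could describe one phage where there are two, and perhaps give it too many hosts.

You may expect picking to prevent this. Yet two distinct phages with indistinguishable particles can last through three rounds and banding, and still occur together in single plaques. We don't know why, so I can offer no equivalent of removing the salt.

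Sequence nuclease-treated particles from your assay stock, assemble de novo, and look at every viral contig. One genome explaining essentially all viral reads is enough. If there are several, make primers for each, perhaps in the large terminase gene, and test several fresh single-plaque lysates. Resequence any with one marker, or report co-occurring phages if none separates. Until then, please write "the stock infects".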